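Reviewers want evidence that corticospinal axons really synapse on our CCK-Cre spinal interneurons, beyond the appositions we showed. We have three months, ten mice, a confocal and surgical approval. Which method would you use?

I would combine anterograde corticospinal labelling with Bassoon and Homer1 staining. Showing both synaptic specialisations at each contact goes well beyond apposition and fits your equipment and deadline.

1. Pilot the antibodies on spare tissue now. Inject six mice, keeping four in reserve.

2. Put a constitutive AAV expressing synaptophysin-mCherry into sensorimotor cortex (three sites, about 200 nl each), and dilute Cre-dependent GFP AAV into the contralateral dorsal horn. Corticospinal neurons can express CCK, so check cortex for retrograde GFP.

3. Perfuse after four weeks and image four channels sequentially with a 1.4 NA objective and 0.15 to 0.2 µm steps.

4. Count contacts where Bassoon inside the bouton faces Homer1 inside the dendrite. Score five to ten cells per mouse blind, compare against a shifted Homer1 channel, and report by animal.

This should take about ten weeks, and it supports an anatomical claim.

If the reviewers explicitly want function, find a collaborator to record optogenetically evoked currents in TTX and 4-AP, and inject your reserve mice with ChR2 now. Monosynaptic rabies tracing offers independent evidence, but I would choose it only if the viruses and biosafety approval are already in place. Electron microscopy is best if they insist on ultrastructure and a facility can start promptly. Send the editor your plan now, so any objection arrives while you still have mice.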